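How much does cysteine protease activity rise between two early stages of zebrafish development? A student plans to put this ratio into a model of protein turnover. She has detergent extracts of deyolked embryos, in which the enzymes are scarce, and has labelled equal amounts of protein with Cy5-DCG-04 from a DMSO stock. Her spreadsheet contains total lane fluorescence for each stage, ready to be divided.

Write each lane total as S + B, where S comes from active proteases and B from other labelled proteins. She needs S₂/S₁ but would calculate (S₂ + B₂)/(S₁ + B₁). Similar, large backgrounds push this ratio towards one, while unequal backgrounds can mimic regulation.

A lane pretreated with E-64 estimates B, but subtracting two large, noisy numbers gives a poor estimate of a small S. She must therefore shrink B chemically. The stock probe is an ethyl ester, whose labelling in such extracts can be mostly nonspecific, and its free acid can be cleaner.

To obtain it, she mixes 1 µl of 1 mM stock with 8 µl of water and 1 µl of 100 mM NaOH and waits one hour, keeping it dark. She immediately labels both extracts at 1 µM for an hour at pH 5.5 with 2 mM DTT, alongside controls given 10 µM E-64 for 30 minutes beforehand. For each competed band, the ratio is then (stage 2 minus its control)/(stage 1 minus its control).

No fold improvement is established, so she should first check acid against ester, each with and without E-64.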